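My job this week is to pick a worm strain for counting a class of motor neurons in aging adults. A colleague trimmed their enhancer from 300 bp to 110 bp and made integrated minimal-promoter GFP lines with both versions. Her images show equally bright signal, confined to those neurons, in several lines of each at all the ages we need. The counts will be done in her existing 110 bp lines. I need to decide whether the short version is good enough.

Does it matter that nobody has mutated the missing ends? It would if I meant to overwrite them in the full enhancer, or to claim that they do nothing there. A trimmed core can glow on its own and still go silent between substituted flanks, and I would be especially wary if trimming had dimmed or spread the signal.

But I will be using the very lines she imaged. The core gets no new neighbors, spacing or junctions, and its brightness and specificity are already established in that exact arrangement. All I need is for this construct to mark these cells, which it does. Flank replacements would not change my decision.

I will choose a healthy 110 bp line, confirm its pattern after thawing and keep a second as a backup. Then I will synchronize the animals, fix the imaging settings and count labeled neurons at each age. In the methods I will describe the fragment as sufficient to label these neurons in this reporter. The short version will do.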